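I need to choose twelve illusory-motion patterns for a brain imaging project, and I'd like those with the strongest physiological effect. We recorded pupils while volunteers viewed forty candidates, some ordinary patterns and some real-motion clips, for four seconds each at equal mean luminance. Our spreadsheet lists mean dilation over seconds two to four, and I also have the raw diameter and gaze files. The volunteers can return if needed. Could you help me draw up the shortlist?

Sorting that spreadsheet could reject the very patterns you want. Illusions can trigger a constriction that starts around 350-500 ms and is already recovering at about one second. Your column misses it, so a strongly responding pattern may look inert or mildly dilating. Rebuild the scores before ranking.

1. Return to the raw files, subtract each trial's prestimulus diameter, and average over all four seconds for every stimulus. Restoring the opening period matters most, and including the brief shared response costs little.

2. Establish where the category traces separate, using pilot or set-aside recordings. Evidence for the usual timing is slim, and if your images are brighter than the preceding screen, the light reflex may dominate for longer. If you trim anything, trim only the overlap.

3. Fit diameter = a + b × time across the early divergence, approximately 400-650 ms. Compare each candidate with ordinary patterns within volunteers. A negative b with a near-zero mean suggests a real dip followed by recovery.

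4. Because four-second averages dilute transients, also report means for 0-2 and 2-4 seconds, fixing that split now. Plot full traces and note whether removing the first second changes your choices. Check absolute diameter at plateaus, as pupils near 8 mm can barely widen.

5. Record promising candidates alongside partners that look motionless but have similar luminance, colours, shapes, contrast and spatial frequency. Otherwise you might simply select your highest-contrast images.

6. After recording, have everyone rate the motion in every image. For a given image, compare people who saw movement with those who did not, checking that their gaze was equally steady. Treat small groups cautiously.

Shortlist patterns that differ consistently from their partners, using the full-presentation mean as the primary score and the slope to catch hidden constrictions. Count differences in either direction, and describe them as perceptual only if steps 5 and 6 support that.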